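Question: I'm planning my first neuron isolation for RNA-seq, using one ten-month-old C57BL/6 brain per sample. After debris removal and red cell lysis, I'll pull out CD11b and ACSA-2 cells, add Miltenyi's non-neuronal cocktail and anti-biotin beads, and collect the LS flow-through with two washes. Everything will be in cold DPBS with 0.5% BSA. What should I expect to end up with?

Best answer: Your last step collects cells for lacking a label. With that sort of selection, the output depends on how thoroughly everything else was tagged. Missed cells join the product and inflate its count, so a poor separation can even look like a good yield.

Your first two selections aren't aimed at endothelial cells or oligodendrocytes. Any that the cocktail also misses will be counted as neurons, weaken the true neuronal signal, and create apparent expression differences if their numbers vary between brains.

You may get 90% purity or better, or you may get many of those cells. Labs have mixed experiences and nobody knows why, so spend a brain on a pilot. Use RT-qPCR to compare Pecam1 and Cldn5 (endothelium) and Olig2 (oligodendrocytes) with Map2 and Tubb3.

If endothelium remains, put 10 µL of CD31 MicroBeads in with your 20 µL of anti-biotin beads, for 12 minutes at 2–8°C. That tip has little evidence behind it, so repeat the markers afterwards. If oligodendrocytes remain, try an anti-O4 depletion before the cocktail.

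As for numbers, be prepared for as few as about 24,000 cells at this age, although other protocols with younger adults can give 450,000 or more. Measure your own RNA before buying library kits. If you have less than roughly 100 ng, use a low-input method, such as 3′-end sequencing with unique molecular identifiers, for every fraction you intend to compare.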